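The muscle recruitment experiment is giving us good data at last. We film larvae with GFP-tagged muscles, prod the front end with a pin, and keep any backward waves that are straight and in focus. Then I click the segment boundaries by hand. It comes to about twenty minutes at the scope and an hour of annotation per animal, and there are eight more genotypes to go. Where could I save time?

Start with annotation, because your existing clicks can become training data for DeepLabCut or SLEAP. Convert about 200 varied frames, train a model and correct only its mistakes. Check its timings against held-out, hand-scored animals and spot-check each genotype, since odd movers are the likeliest to be mistracked. Allow a couple of days for setup, against 80 hours of clicking if you use ten animals per genotype.

Without a GPU, try kymographs in Fiji. Draw a wide line along the body and trace each boundary once per run instead of once per frame.

At the scope, put larvae in damp, body-width channels cast in 2% agarose under a coverslip. They stay straight and in focus, and because they can't turn, a dead end or head touch often gives several backward waves in succession. Load several lanes at once and stop at a preset quota, say five good waves each, since extra animals are worth more than extra waves. If you score abdominal muscles in third instars, another option is to tie a filament of dental floss around the thorax and leave it on. The constriction prompts runs of about three to ten backward waves without prodding, though you'll need to pilot the tightness and still screen for straightness. Optogenetic activation of mooncrawler descending neurons gives reversals on demand, but is unlikely to repay crossing into eight genotypes.

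Confinement or a tie may alter timing, so compare with the pin on a few controls and run fresh controls with whichever you adopt. If the new genotypes must be directly comparable with finished ones, keep the pin and change only the annotation.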